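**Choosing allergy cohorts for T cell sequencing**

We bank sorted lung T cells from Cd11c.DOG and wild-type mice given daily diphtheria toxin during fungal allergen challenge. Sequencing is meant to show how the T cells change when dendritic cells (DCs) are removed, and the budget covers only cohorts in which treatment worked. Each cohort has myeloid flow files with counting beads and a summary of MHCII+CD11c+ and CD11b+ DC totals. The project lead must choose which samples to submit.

Select cohorts by their loss of conventional DC subsets.

1. Count XCR1+ cDC1s and CD26-high Mgl2+ cDC2s separately, because expanding inflammatory DCs can keep both summary totals from falling.
2. Compute 1 − (mean transgenic count / mean wild-type count) for each, since proportions shift with other populations.
3. Count CD26-low CD64+ inflammatory DCs, retaining them during macrophage exclusion. The offset has limited supporting evidence and needs checking locally.
4. Submit cohorts with clear losses in both conventional subsets, even when totals are unchanged, because filtering on totals would discard successful experiments.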